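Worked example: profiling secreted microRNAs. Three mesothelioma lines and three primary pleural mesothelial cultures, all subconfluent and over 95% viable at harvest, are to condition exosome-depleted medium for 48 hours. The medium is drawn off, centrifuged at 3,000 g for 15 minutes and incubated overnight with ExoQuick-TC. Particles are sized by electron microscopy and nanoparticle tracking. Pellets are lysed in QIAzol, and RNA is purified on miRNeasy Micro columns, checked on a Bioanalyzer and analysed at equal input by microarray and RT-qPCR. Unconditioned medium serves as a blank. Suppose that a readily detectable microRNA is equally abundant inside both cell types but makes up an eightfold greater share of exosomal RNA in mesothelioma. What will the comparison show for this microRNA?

I'll follow this microRNA from its release into the medium. Dying cells could add RNA with the intracellular composition, pulling the ratio towards one. With subconfluent cultures above 95% viability and a spin that removes cells and large debris while leaving exosomes suspended, I expect that contribution to be modest.

ExoQuick then brings down the vesicles, along with some protein-bound microRNA and residual medium RNA, which particle sizing won't reveal. Could that hide the difference? As a rough illustration, a shared background as large as the normal cells' exosomal signal would turn 8:1 into 9:2, still 4.5-fold. It would need to be six times that signal to leave only twofold. Nothing suggests so much for this microRNA, and the blank will expose any substantial contribution from the medium.

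QIAzol next opens the vesicles and inactivates nucleases. The microRNA enters the aqueous phase and binds the column under conditions designed to retain small RNAs. Some stays behind at each transfer, but the same sequence should suffer similar fractional losses in both groups, as it should during labelling and reverse transcription. Finally, equal RNA input removes differences in total secretion and compares shares, which is exactly the quantity that differs here.

I expect the microRNA to be clearly higher in the mesothelioma preparations, approaching eightfold, or about three cycles earlier by RT-qPCR, with a possibly smaller ratio on the array. Given equal intracellular abundance, that reflects preferential export.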